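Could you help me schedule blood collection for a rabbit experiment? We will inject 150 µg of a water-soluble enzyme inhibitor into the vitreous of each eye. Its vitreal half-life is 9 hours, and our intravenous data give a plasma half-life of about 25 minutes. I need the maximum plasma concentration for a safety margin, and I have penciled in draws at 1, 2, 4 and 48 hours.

Those draws could understate the maximum. Drug leaving the vitreous may cross another, similarly slow stage, putting your peak near 14 hours instead of 2. Findings vary, and some drugs peak early, so check both possibilities.

Simulate direct entry alongside a vitreous-to-transit-to-plasma model, starting the transit rate at your vitreal rate, 0.077 per hour, and varying it threefold each way. Sample at 0.5, 1, 2, 4, 8, 11, 14, 18, 22, 27, 40 and 54 hours. Fit the transit rate with vitreal and intravenous rates fixed, then compare both models' shapes.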